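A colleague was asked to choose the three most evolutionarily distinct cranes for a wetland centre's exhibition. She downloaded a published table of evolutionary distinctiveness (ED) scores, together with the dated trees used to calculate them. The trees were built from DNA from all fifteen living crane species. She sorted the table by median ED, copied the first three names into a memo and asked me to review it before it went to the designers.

Her sort is sound. What I look for in a table like this is a mixture of scores calculated from a tree and scores imputed for species missing from it. Those should not be ranked as equals. Giving a missing species its genus or family mean tends to overstate its ED, while sharing out its relatives' ED tends to understate it, either by a third or so or more. Labs disagree about how well imputation performs, so anyone holding a mixed table should check their own clade by recalculating on complete dated trees.

Here, all fifteen cranes were sequenced and included. Each score comes from following the branches from root to tip, dividing each branch's length by its number of descendant species and adding the results. No species needed a borrowed value, which anyone can confirm by matching the table's names to the tip labels.

There is therefore nothing to separate or rebuild. I recommended that she cite the source of the scores and send the memo with the same three names.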